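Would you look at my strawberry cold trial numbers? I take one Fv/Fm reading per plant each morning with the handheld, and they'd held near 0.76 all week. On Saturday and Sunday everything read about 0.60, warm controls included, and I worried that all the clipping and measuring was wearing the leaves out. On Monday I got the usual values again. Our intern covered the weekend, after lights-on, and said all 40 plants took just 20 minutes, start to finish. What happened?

Almost certainly the leaves weren't dark-adapted. That takes 20 to 30 minutes with the clips closed, so 40 plants in 20 minutes leaves no time for it. After lights-on, leaves dissipate some energy as heat and have some reaction centres closed, so 0.60 is an ordinary reading for a healthy plant. It also explains why the warm controls fell too. Wear from clipping wouldn't have vanished by Monday.

Ask the intern how long the clips were on and whether the shutters were closed, or check the timestamps. To confirm it, measure five controls at the weekend's time of day immediately after clipping, then again after 30 minutes with the shutters closed. You should see roughly 0.60 climb back towards 0.76. If both readings are normal, check the weekend files for a weaker saturating pulse or another changed setting.

Leave Saturday and Sunday out of the Fv/Fm analysis and record why, as they can't be reliably corrected. The rest of the series stands.

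For next weekend, leave a short written protocol: start at your usual time, clip the leaves with the shutters closed, set a 30 minute timer, and open each shutter only once the probe is seated. If clips are scarce, work in batches or measure before lights-on under a dim green torch, keeping to one method throughout.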